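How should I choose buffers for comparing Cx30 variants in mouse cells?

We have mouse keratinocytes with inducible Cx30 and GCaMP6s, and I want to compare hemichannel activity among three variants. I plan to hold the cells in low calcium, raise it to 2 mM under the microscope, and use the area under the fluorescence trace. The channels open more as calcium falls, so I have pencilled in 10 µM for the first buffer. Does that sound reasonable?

Best answer: Start at 60 µM for 15 minutes at room temperature. Going lower can cost you most of your signal even if more channels open.

GCaMP reports everything the cell does with calcium. In keratinocytes expressing Cx26, restoring calcium gives a quick spike and then a broad wave that peaks at 2–3 minutes and supplies much of the area. Starting at 20 µM can eliminate that wave. It may be release from internal stores that become depleted during the soak, which a gating curve would never reveal.

The evidence is narrow and the mechanism untested, so check your mouse cells. Try, for example, 20, 60 and 100 µM on separate cultures, with and without 100 µM flufenamic acid. Record a 20-second baseline, ten minutes in 2 mM calcium, and a final response to about 0.4 µM ionomycin. Subtract baseline, average across cells, divide by the peak ionomycin rise, and integrate over those ten minutes.

Look for both phases in the unblocked traces, then compare all three variants at the concentration that best separates blocked from unblocked cultures.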